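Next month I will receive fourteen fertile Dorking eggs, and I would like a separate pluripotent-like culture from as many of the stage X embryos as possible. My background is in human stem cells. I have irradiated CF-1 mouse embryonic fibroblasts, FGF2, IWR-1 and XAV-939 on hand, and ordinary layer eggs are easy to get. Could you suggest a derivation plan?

Order the STO mouse fibroblast line now. On primary fibroblasts like yours, this medium might give just one or two cultures, with the rest differentiating even under both inhibitors. STO should give you colonies from most embryos. The reason is unknown and evidence across breeds is thin, so rehearse your feeder batch and inhibitor doses on layer eggs.

1. Grow STO in DMEM with 10% fetal bovine serum. Apply 10 µg/mL mitomycin C for two hours, wash, and freeze aliquots.
2. One day before dissection, thaw them into 24-well plates coated with 0.1% gelatin.
3. Gently pipette each area pellucida apart and give it its own well, with IWR-1, XAV-939 and 4 ng/mL FGF2. The higher FGF2 doses used for human cells impair passaging.
4. Feed daily. On day two or three, use Accutase for five to seven minutes and move the cells to fresh STO in 12-well plates.

Look for flat colonies with large nuclei, and check SSEA-1, POUV, SOX2 and NANOG. If most wells differentiate, examine the feeders first. Expect only several passages, so freeze promptly and test a vial.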